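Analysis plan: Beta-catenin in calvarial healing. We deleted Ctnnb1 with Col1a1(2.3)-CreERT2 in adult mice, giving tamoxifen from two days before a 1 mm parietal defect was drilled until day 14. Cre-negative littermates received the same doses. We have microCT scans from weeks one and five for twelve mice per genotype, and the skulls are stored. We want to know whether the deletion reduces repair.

The primary outcome will be microCT bone volume, compared between genotypes.

A pooled volume can mislead when a deletion reaches only some of the tissues making bone. SMA-CreERT2, for example, largely misses the dural surface, which supplies roughly 60% of new bone, and so calls for separate tracing at each site. Our driver is Col1a1(2.3)-CreERT2, which acts in osteoblasts at the outer surface, leading edge and dural surface alike. No large untargeted source of new bone will dilute the effect, so the scans suit our question.

An analyst blinded to genotype will center an identical volume of interest on each defect, including a fixed margin to capture bone formed on the surrounding surfaces. One threshold will be applied throughout. With the mouse as the experimental unit, we will compare week-five volumes by Welch's t-test and report the difference with its 95% confidence interval. Change in defect area from week one to week five will be secondary. The stored skulls will supply representative sections.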